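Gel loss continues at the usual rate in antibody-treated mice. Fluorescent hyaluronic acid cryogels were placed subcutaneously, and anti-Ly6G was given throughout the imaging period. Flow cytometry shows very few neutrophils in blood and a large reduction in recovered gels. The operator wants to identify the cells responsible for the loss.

The recovered gels still contain some neutrophils, and a few continually replaced cells may provide enough oxidant. Do not conclude that another lineage took over. Repeat the implants in gp91phox-deficient mice, which lack the phagocyte oxidative burst, with controls matched for sex and background. Separately, irradiate mice, transplant stem cells, and examine gels before and as fading starts. Persistence in the mutants, together with fading upon neutrophil return, supports a key neutrophil role, although neither test excludes macrophages. Until then, record the role as unresolved.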